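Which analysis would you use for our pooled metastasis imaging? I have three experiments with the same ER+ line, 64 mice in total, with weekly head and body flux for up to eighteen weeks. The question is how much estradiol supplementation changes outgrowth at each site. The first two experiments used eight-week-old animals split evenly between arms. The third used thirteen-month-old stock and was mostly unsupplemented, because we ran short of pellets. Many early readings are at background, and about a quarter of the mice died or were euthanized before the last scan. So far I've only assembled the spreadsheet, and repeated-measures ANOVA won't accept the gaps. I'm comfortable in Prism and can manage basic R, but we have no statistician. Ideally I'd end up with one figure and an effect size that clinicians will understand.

I would analyze time to outgrowth, separately for head and body. Background readings simply mean that the event has not happened yet, mice that die early still contribute, and clinicians know the curves and hazard ratios.

1. Use the first two experiments for the main estimate, and state that it applies to young mice. Simply pooling the third would confuse estradiol with age. In mice over a year old, some ER+ lines grow in both brain and body without supplementation, so pooling could understate the effect at either site. Report the third separately, remembering that age and experiment cannot be disentangled.
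2. Fix a threshold for each site before comparing arms, such as five times background on two consecutive scans, dated to the first. Count a single crossing at the final scan too, and check that threefold and tenfold thresholds agree.
3. Make one row per mouse per site, with experiment, arm, week and status: 1 for outgrowth, 2 for death beforehand and 0 for neither by the last scan. Record causes of death, since estradiol can cause urinary retention.
4. With R's survival package, fit coxph(Surv(week, status == 1) ~ arm + strata(experiment), data = head_data), then repeat for body. Report hazard ratios with 95% confidence intervals, and check proportional hazards with cox.zph.
5. Make one figure with head and body panels showing cumulative incidence, using survfit(Surv(week, factor(status)) ~ arm, data = head_data), and add numbers at risk. Ordinary Kaplan-Meier curves overstate incidence when mice die first. Quote the percentage with outgrowth in each arm at a preselected time, such as week twelve.

If nearly all mice cross together, or growth rate after detection matters most, use a mixed model of log flux with arm, time, their interaction, experiment and random mouse intercepts and slopes. The brms package can treat background readings as left-censored and give you a fold difference at a chosen week. Prism's mixed model accepts gaps but cannot handle that floor. Never fill gaps with zeros or carried-forward values.

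Before starting, check that bright body lesions are not spilling into the head region, and call it head signal unless you have confirmed brain involvement.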